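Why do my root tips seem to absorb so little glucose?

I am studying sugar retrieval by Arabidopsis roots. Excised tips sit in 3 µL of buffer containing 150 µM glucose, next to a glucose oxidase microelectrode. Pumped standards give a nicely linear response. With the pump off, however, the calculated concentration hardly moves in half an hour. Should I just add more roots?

Best answer: Hold off, because a flat trace can conceal considerable absorption. Your sensor turns glucose into hydrogen peroxide and measures that. In unpumped buffer, rising peroxide can offset falling sugar.

Whether this happens depends on the apparatus. Mount an electrode carrying hydrogel but no oxidase in each drop, and prepare rootless drops too. If it registers little and the rootless drops give the expected concentration, evaporation included, your original calculation is defensible.

If it registers a lot, extend the recordings to several hours and model peroxide alongside glucose. Stop the pump on plain peroxide solution to find its decay constant, kP. Estimate volume V from drop height, then fit the background-corrected current I with I·V/V0 = a·exp(−kP·t) + c·exp(−kt). Glucose concentration is then C0·exp(−kt)·V0/V, where zeros denote starting values. Deduct the enzyme's consumption from k, approximately slope/(Faraday's constant × V0) for a thin layer, and multiply the remainder by C0·V0 to get initial absorption.

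Roots can make and remove peroxide themselves, and the model covers neither. Its support comes from limited cell-line work, so collect the buffer afterward and assay its glucose.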